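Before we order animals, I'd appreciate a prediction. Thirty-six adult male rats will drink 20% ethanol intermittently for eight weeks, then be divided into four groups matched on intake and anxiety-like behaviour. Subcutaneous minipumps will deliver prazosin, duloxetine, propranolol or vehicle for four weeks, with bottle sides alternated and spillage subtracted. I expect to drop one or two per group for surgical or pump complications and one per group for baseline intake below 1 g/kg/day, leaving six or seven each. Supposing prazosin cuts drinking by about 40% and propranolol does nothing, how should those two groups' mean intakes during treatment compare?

Let's ask what separates these two groups besides the drug. Both have the same drinking history, surgery, pumps and bottle handling, so a postoperative dip or drift over time should affect them similarly. What might not cancel is the exclusions, because we match nine rats per group and then analyse only six or seven.

We can size that with rough numbers. Suppose baseline intake averages 4 g/kg per session, with a standard deviation of 1.2. A 40% cut is then 1.6 g/kg. Removing one low drinker from each group lifts both means by a similar amount, which largely cancels. Losing another one or two at random would typically open a gap of around 0.3 g/kg, in either direction. To erase the effect, the prazosin survivors would need to start about two-thirds higher than the propranolol survivors, which is very unlikely from so few losses in matched groups.

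The losses would matter more if they depended on both treatment and drinking, for example if prazosin pumps failed mainly in heavy drinkers. Nothing here suggests that, since wound and pump problems should be largely unrelated to intake. The low-intake rule uses pretreatment data, so the drug can't influence it. We may as well apply that rule before matching, then check the survivors' baselines and include baseline as a covariate.

On your supposition, we should expect the prazosin group to average about 60% of the propranolol group's intake, with propranolol sitting close to vehicle. In our illustration, that is roughly 2.4 versus 4 g/kg per session. With six or seven rats each, the observed reduction could easily land between about 25% and 55%, but prazosin should come out lower, and the exclusions are unlikely to hide or reverse that.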